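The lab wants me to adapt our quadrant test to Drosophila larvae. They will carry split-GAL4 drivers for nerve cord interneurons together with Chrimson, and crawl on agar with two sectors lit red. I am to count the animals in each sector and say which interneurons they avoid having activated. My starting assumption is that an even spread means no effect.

First I must cross empty split-GAL4 to the same Chrimson stock and run those larvae among my lines, with the same rig and retinal food. In walking adult females, one empty split-GAL4 genotype with Chrimson is attracted to red light, while empty GAL4 is not. Larvae may differ, but that is reason to measure their baseline, since a similar pull could make aversive neurons yield an even spread.

Should the control sit at zero, my original test will give much the same answer. Either way, I will report each line's mean preference minus the control's.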